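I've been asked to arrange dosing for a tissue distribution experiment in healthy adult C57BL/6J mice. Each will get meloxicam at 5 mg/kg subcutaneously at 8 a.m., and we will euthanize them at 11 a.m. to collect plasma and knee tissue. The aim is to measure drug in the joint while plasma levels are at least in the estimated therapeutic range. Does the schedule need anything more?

The interval is only three hours, following one injection. That dose keeps plasma meloxicam within or above the estimated range for as long as six hours, so collection falls comfortably inside the window.

I would worry if we needed days of exposure from the water bottle. At roughly 20 mg/kg/day, these mice run below the range late in the light period, and five days leaves them with inflamed guts and makes some, mostly females, very sick. Then I'd be validating something steadier, such as carprofen. Here, the dose doesn't depend on drinking, and there is no second dose or second day.

So the usual preparation is enough. I'll weigh each mouse and calculate its dose, which is 0.125 mg for a 25 g animal. I'll stagger injections so that each collection falls at three hours, and assay the paired plasma and tissue. In the write-up, I'll describe 400–900 ng/mL as an approximate range taken from dogs and cats.

The schedule needs no top-up or change of drug. I'll book it as written.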